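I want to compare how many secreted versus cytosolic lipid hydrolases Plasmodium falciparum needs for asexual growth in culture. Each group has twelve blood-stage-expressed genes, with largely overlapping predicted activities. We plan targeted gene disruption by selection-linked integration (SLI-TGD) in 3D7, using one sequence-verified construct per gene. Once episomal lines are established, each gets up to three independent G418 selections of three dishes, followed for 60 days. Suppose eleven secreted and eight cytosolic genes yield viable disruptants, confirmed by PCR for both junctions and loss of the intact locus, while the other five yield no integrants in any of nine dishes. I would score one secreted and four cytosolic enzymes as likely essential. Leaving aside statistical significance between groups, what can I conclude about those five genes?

I have five genes with no integrants in nine dishes each, so I need to know what else could produce that result. Sequence verification and established episomal lines dispose of cloning errors and failed transfection. Repeated 60-day selections make bad luck less likely, but would reproduce any obstacle specific to a locus.

The truncated protein keeps its targeting signals, so a signal peptide might drag the resistance enzyme into the secretory pathway despite the skip peptide. Yet eleven of twelve secreted genes gave disruptants, which rules out a general failure of that kind. Overlapping activities could conceal important functions among the nineteen successes, but would not explain the five failures.

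Next I consider G418. It selects for integration, but because the resistance gene has no promoter of its own, it also selects for sufficient expression from the target locus. A weak or briefly active promoter could leave a healthy disruptant sensitive to the drug. Blood-stage expression does not establish that this threshold is reached, and success at nineteen other promoters cannot establish it for these five. The short homology arms needed for early truncation may also recombine poorly. Either problem could give nine empty dishes for a dispensable gene, and would inflate the very count I want.

I can test the expression problem by integrating the same cassette at each gene's 3′ end while preserving the protein. Success would strengthen the case for essentiality, but would leave poor recombination of the disruption arm, a toxic fragment or merely slow growth unresolved. Making those lines conditional would let me test loss of function directly.

I would therefore report the five as refractory to SLI-TGD, with essentiality unresolved. Before scoring one versus four, I would make function-preserving conditional knockout lines for these genes and count only those whose induced loss prevents growth.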